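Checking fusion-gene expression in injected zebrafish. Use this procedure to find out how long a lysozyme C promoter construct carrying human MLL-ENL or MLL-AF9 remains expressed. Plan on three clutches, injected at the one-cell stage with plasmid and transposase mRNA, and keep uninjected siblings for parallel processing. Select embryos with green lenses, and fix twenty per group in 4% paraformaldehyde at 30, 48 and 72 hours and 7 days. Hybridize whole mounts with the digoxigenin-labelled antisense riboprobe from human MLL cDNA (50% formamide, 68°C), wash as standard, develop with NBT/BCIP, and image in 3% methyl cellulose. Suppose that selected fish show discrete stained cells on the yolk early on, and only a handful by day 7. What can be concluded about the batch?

The purple precipitate tells me where alkaline phosphatase is active, ideally only where antibody has found hybridized probe. So I ask what I would see if the transgene were silent. Could the human probe bind zebrafish mll RNA? The genes are related, but 50% formamide at 68°C with standard stringent washes strongly disfavours such diverged duplexes. Endogenous mll should also give broad staining, rather than just scattered cells on the yolk, where early lysozyme C-expressing myeloid cells belong. Most usefully, cross-hybridization or endogenous phosphatase would appear in the uninjected siblings too. If those are blank, I can dismiss both.

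Next I ask what could hide real expression. Seven-day larvae are more pigmented and less permeable than embryos, so I would use the usual bleaching and age-adjusted proteinase K treatment. The handful of stained cells shows that detection still works, although deeper cells, particularly in the kidney, could be missed. That could exaggerate the decline, but it cannot create the late positives. An endogenous lysozyme C probe on a few same-age larvae would show how much is being missed.

I also need to keep the green lenses in proportion. They show that a fish received the construct, but these animals are mosaic, and their later blood progenitors may not carry it. Dilution of unintegrated plasmid and turnover of early myeloid cells could readily leave only a few positives, without any special effect of the fusion.

With clean siblings, I would conclude that the batch expresses the fusion transcript in a pattern consistent with early myeloid cells, and that detectable expression dwindles but persists in a few cells through day 7. The construct works, though these fish show no sustained, widespread expression or evident expansion of expressing cells. The stain does not establish fusion protein production or distinguish silencing from plasmid or cell loss.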